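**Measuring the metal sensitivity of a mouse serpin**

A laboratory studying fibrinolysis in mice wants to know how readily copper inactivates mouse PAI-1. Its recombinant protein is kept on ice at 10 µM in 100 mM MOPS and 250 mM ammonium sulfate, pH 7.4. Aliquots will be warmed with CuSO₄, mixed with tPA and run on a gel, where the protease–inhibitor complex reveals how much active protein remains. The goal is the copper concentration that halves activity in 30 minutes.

Warming the stock directly with copper may make a sensitive protein look resistant, because the ammonium sulfate that preserves PAI-1 also suppresses its inactivation by copper. As a rough guide, halving activity in 30 minutes at 37 °C takes 150 µM copper at 100 mM salt, but over 1000 µM at 250 mM. These estimates rest on little replication and may not transfer between species, so titrate the mouse protein at both salt concentrations.

Keep the stock cold in high salt until the last moment. For the low-salt series, mix two volumes with three volumes of 17 mM MOPS containing the copper, with its pH corrected beforehand. This gives 4 µM protein in 50 mM MOPS and 100 mM ammonium sulfate, pH 7.4. Incubate with zero and 5–1000 µM CuSO₄ for 30 minutes at 37 °C, add equimolar tPA, and run non-reducing SDS-PAGE.

Divide each background-subtracted complex band by the copper-free band incubated in the same buffer. Plot this fraction against log copper concentration, interpolate at 0.5, and report the midpoint together with its salt concentration.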